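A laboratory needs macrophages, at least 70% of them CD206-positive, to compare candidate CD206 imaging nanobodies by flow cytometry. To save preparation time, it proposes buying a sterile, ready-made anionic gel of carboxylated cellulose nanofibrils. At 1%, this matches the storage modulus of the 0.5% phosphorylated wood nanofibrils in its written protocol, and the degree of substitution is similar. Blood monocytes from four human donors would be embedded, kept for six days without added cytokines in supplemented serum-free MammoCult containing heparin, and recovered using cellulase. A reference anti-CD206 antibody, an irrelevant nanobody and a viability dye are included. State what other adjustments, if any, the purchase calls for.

Once embedded, a monocyte spends six days with no added cytokine telling it to survive or what to become. Its cues come from the medium, its neighbors and the fibrils touching it. If the written protocol yields CD206-rich macrophages under those conditions, the phosphorylated gel may well be providing part of the instruction.

Matching storage modulus and degree of substitution does not ensure that this carries over. The cell meets carboxylates in place of phosphates, which bind calcium and proteins differently, and it meets twice as much fibril by mass. It might still become CD206-positive, but it could also remain poorly differentiated or die. Sterility does not exclude endotoxin either, which could push it toward an inflammatory state. Heparin and the medium supplements are not dependable substitutes for a differentiation signal.

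On day six, the cell has to get out. Cellulase may digest a denser, differently modified gel more slowly, and longer exposure could cost cells or surface receptor. Your reference antibody and viability dye would expose a poor preparation, but only after the week and the donor material were spent. The irrelevant nanobody covers background binding, and four donors are reasonable for ranking binders, so the comparison itself needs no change.

What helps is that you only need cells bearing CD206, and have no stake in whether the material induces it unaided. Supplying the signal directly is therefore simpler than establishing that the two gels are equivalent, and it should not compromise a comparison of nanobodies on the same cells.

Buy the gel, but drop the cytokine-free condition. Add M-CSF at about 50 ng/mL from embedding, replenish it on day three, and add IL-4 at 20 ng/mL for the final 48 hours. Take one donor through culture and cellulase recovery before committing the rest. If you recover enough live cells and at least 70% stain with the reference antibody, continue. If not, use the same cytokines on ordinary culture plastic, since nothing in the stated flow comparison requires a gel.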